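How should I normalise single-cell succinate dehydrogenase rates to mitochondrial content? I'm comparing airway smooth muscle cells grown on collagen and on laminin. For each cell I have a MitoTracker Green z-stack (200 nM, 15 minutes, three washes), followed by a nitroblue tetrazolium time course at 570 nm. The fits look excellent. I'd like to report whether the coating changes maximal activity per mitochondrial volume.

**Best answer:** The arithmetic is easy, but your numerator is probably an underestimate. That staining protocol can inhibit succinate dehydrogenase activity however good the fits look. Washes won't protect you, nor will the electron carrier in your mix. You also can't assume that the loss cancels between coatings.

First, run dye-free sister cultures on both surfaces. They give you native capacity and the size of the bias, for which no standard adjustment exists.

Then collect your paired data again with CellLight Mitochondria-GFP, a matrix label that seems to leave the enzyme alone. This advice rests on little donor material, so verify it with 20–30 imaged GFP cells and as many unlabelled ones.

For each cell, fit the linear rise in optical density outside the nucleus and take away the no-succinate slope. Divide by 26,478 M⁻¹ cm⁻¹ and by optical slice thickness in centimetres, having checked that optical density scales with thickness. Finally, divide by the ratio of mitochondrial to cell volume. Expect that ratio to be higher with GFP, and don't pool it with your dye data.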